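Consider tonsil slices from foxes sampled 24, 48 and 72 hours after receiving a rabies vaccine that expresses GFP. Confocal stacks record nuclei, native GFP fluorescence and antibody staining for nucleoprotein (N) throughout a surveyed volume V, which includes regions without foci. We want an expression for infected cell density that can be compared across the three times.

Counting green cells assumes lasting fluorescence, which infection does not guarantee. Infected cells make both proteins, and the signals initially coincide. From 48 hours, N accumulates while some cells lack GFP, probably because soluble GFP disappears faster.

Among T cells with cytoplasmic N above negative controls, let a fraction f lack GFP. Requiring GFP yields T(1 − f). Since f starts near zero and rises, even constant T resembles clearance. Therefore, find and count cells by N, report T/V, and record GFP afterward. The evidence is only qualitative, so measure f at each time.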